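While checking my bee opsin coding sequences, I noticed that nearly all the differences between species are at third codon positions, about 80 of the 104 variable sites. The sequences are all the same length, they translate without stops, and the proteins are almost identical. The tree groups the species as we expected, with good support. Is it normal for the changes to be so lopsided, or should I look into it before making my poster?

That pattern is completely normal, and you can go ahead with the poster. Most changes at third codon positions leave the amino acid unchanged, whereas most at first positions and all at second positions alter it and tend to be removed by selection. Having 77% of the variable sites at third positions is what you'd expect for a conserved gene, and the equal lengths, clean translations and sensible tree all suggest sound data.

For the poster, I'd include three things:

1. State the pattern in a sentence, such as "Of 104 variable sites, about 80 were at third codon positions, consistent with purifying selection." Substitute the exact count when you have it.

2. Name the opsin and give the alignment length, tree method and substitution model, since bees have several opsin genes.

3. Show support values, the outgroup and a scale bar in substitutions per site, so people can judge the tree for themselves.

If someone asks whether the third positions are saturated, that is mainly a concern for deep divergences, and nothing you describe points to it. You would only need a dN/dS analysis if you wanted to make selection itself a main claim.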